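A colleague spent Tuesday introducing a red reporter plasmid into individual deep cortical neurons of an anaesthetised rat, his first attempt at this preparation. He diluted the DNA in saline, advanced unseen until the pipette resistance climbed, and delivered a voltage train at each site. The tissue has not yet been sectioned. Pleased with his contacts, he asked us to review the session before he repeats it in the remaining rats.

Resistance climbs whenever membrane obstructs the tip, whether or not that cell will later express anything. In mouse cortex, saline permits such contacts while labelling fails, so his traces cannot validate it. He should switch to 125 mM potassium gluconate, 10 mM NaCl, 20 mM HEPES, 3 mM Mg-ATP and 0.4 mM Na-GTP (pH 7.3, 290 mOsm). He should also stop at an 8–10% increase and confirm silent neurons by evoking spikes with brief current injections. Applying this to rats is an extrapolation, so histology on two or three should precede the rest.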